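Once a response has reached its upper limit, it stops telling you how much activity lies behind it. You can take a good deal away and see nothing.

Consider Borrelia bacteria in mice that lack adaptive immunity. At the usual dose, a poorly colonising mutant can become as numerous as its parent, probably because both run up against a ceiling. Give tenfold fewer, and the mutant falls far behind.

Or consider bees taught that a blend of odours means sugar. They may respond equally to all its components, probably because a strong odour rouses even a poor memory. Only with weaker odours do you discover which they learnt best.

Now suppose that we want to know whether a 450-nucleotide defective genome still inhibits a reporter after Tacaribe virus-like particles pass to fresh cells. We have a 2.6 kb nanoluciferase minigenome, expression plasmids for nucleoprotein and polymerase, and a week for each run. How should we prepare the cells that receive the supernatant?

We are choosing how easy to make the test, and an easy test forgives a deficit. Cells loaded with both proteins are our permissive mice, and their light is our bee's response. They shine nearly normally although less minigenome was packaged, so we would miss the carryover. The mechanism may differ, however. Here the surplus probably relieves competition between genomes, so our first move is to withhold it.

Use untransfected targets for the primary measurement, because supplying nucleoprotein and polymerase largely erases the visible interference. Transfer at 72 hours, wait another 72, and let the bright reporter provide sensitivity. Verify that the control stands clear of background from producers without polymerase, and that diluting the supernatant lowers it. Then divide the signal with the defective genome by that control, and look for a ratio below one.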